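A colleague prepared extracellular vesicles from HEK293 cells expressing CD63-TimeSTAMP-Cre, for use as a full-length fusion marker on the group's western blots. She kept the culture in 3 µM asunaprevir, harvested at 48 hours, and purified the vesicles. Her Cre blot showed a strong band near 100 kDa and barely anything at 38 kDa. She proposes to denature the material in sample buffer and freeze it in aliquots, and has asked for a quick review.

Her procedure is sound. Producing vesicles in asunaprevir causes trouble when the goal is soluble cargo, because the fusion stays largely intact after washout and warming. Such work needs a drug-free culture. Her preparation, however, is a marker for the full-length protein, so nothing ever has to be released. The inhibitor preserves exactly the species she wants, and omitting it would only add a free Cre band. She should denature, aliquot, and freeze as proposed, and make the next lot the same way.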